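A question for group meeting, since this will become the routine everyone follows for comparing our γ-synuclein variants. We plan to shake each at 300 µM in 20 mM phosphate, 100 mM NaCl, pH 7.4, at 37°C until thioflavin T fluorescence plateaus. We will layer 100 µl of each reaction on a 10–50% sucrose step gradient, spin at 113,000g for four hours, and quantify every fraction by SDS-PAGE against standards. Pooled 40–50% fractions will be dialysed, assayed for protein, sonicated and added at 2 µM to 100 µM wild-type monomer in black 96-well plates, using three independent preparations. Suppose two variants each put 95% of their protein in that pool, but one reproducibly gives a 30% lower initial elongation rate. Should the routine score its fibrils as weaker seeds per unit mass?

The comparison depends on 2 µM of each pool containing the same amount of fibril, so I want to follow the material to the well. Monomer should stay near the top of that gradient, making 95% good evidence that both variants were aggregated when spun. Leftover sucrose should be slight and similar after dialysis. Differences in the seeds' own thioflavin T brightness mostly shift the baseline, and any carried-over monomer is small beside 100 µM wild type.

Aggregated does not necessarily mean fibrillar, though. What else could reach 40–50% sucrose in four hours? The gradient sorts by sedimentation, so any sufficiently large, compact assembly could join the pool, and the protein assay would count it as seed. The thioflavin T plateau doesn't help, since it shows only that the signal stopped rising. A lower rate could therefore mean either poorer fibrils or less fibril in the dose.

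That is as far as I can get by deduction. There is limited experimental evidence with γ-synuclein that some variants form dense oligomers which reach the same layer as fibrils, yet stay in the supernatant during a short spin in plain buffer. They can make up roughly a third of the protein, enough to explain your difference, although I can't say whether these variants make them.

So I would not score the fibrils as weaker yet. Have everyone spin the unsonicated reaction in sucrose-free buffer at 100,000g for 30 minutes and quantify the fibrils as total minus supernatant protein. Resuspend the pellet, sonicate it identically for each variant, since the number of ends affects the rate, and seed with 2 µM of that material. If the deficit persists across the three preparations, score it as weaker seeding per unit fibril mass under that treatment.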